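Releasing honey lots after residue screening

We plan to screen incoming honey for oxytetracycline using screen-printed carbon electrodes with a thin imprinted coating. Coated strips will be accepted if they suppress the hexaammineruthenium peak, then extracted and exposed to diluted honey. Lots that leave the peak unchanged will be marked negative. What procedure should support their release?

1. Establish first that the probe reports rebinding. One that is blocked before extraction can respond poorly afterwards, letting contaminated honey pass.
2. Compare hexaammineruthenium, ferricyanide and ferrocenedimethanol on extracted strips, before (I₀) and after (I) incubation in spiked honey. Calculate (I₀ − I)/I₀ to allow for differing starting currents.
3. Include non-imprinted strips and residue-free honey, since adsorption and soaking may also lower peaks.
4. Rework the coating if the controls fall equally. Otherwise, screen lots with the probe whose imprinted response most clearly beats both controls.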